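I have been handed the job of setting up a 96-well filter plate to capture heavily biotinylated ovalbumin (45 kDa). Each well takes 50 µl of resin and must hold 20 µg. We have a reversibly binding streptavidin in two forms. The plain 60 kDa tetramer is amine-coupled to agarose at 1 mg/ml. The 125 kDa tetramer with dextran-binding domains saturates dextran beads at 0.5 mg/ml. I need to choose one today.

My instinct is to take the fusion, because its pockets escape coupling damage. But I cannot enlarge the wells, so what I need is ligand density multiplied by targets bound per ligand. Anchoring domains can saturate beads at so few molecules that better orientation never makes up the difference.

I should work in moles first, since milligrams flatter the heavier protein. The agarose carries about 17 nmol/ml and the dextran only 4. Allowing two usable sites per tetramer, with starting efficiencies of 0.5 and 0.75, gives me 1.0 and 1.5 targets per ligand.

Capacity in mg/ml is density × targets per ligand × target kDa ÷ 1,000. That predicts 0.75 for agarose and 0.27 for dextran. At 80% loading, I can put about 30 µg in an agarose well and 11 µg in a dextran well, so I will use agarose.

Those efficiencies rest on little evidence, and plates drain quickly. I will overload a few wells at our real contact time, subtract flow-through and washes from input, and measure the eluate too.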